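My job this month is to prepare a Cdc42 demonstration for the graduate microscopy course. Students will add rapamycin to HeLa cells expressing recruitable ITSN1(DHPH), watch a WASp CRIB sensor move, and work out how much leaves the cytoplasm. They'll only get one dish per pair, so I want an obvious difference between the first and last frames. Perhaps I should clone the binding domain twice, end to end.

Joining the domains that way would spoil my first frame. In HeLa cells with this activator, the doubled WASp sensor already outlines the plasma membrane before anyone adds the drug. The students would begin with something resembling the picture they're supposed to finish with.

A lone CRIB starts in the cytosol and moves on cue. I can get about double its response by attaching it to dimericTomato, which also partly avoids the premature outline. A CRIB on each side of the fluorescent protein would help less, so I won't spend cloning time on that.

For the worksheet, each pair will take a baseline image, add rapamycin to 100 nM, and image again after about five minutes. They'll use a cotransfected membrane marker to choose cells that held their shape. Then they'll subtract background from the two cytosolic readings and enter them into 100 × (1 − after/before). I'll tell them to look for a loss of around one third.

I'll clone one WASp CRIB into the dimericTomato vector this week.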